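See circular DNA clinging to cohesin after cold salt washes, and you might declare it loaded inside that protein ring. You could be wrong. A halfway complex, formed without burning ATP, survives those washes too. It takes a long, warm soak in salt to strip away the unfinished complexes and reveal how much loading was completed.

Now take ageing mutant flies that fly badly. Stain the nerves on their flight muscles, and the branches are often as long as ever, or longer. But the stain shows membrane, and the synapses along that membrane are deteriorating.

In each case, the working and the nonworking versions both pass the easy test, so we count too many as working. Try a third case.

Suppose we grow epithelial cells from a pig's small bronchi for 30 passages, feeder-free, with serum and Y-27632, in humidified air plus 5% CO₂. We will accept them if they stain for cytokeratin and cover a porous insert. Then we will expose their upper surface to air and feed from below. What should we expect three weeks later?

Notice that we accept the cells before their hardest task, so any defect specific to that task slips through. Cytokeratin is our nerve stain, telling us what is there. The newly covered insert is our cold wash, and weeks of differentiation are the warm soak. Our criteria will tend to promise too much.

The comparison takes us that far, and the rest you have to be told. These layers almost always round up and detach within about two weeks. What decides it is the oxygen they were expanded in, through a mechanism nobody has identified. And whereas a tougher wash repairs the cohesin assay, a tougher test here only reveals the loss. Even differentiating in low oxygen won't reverse it.

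So grow the cells at 2% O₂ from the day you isolate them. Move them to ambient oxygen for differentiation, and keep Y-27632 in the medium. Such cultures can sustain more than 1,000 Ω·cm² and make cilia and mucins, though they differentiate less than young ones. Confirm that yours do by following pilot inserts for at least three weeks.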